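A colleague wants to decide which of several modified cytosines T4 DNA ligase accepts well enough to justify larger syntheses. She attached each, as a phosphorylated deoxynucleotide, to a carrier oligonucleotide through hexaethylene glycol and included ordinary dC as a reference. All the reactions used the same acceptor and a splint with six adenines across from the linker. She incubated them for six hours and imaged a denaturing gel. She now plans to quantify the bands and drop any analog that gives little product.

The six adenines across from the linker are what need attention. They can suppress ligation so strongly that even ordinary dC barely reacts. Sharing one splint does not make the ranking safe, because good and poor analogs may all sit near background. She should repeat the reactions before dropping any.

First, she should match the spacer to the linker. Its typical span is 0.79 times its extended length of 24.5 Å, or about 19 Å. For n stacked bases, with m = n + 1, the span in ångströms is d = √[(3.3m)² + (20 sin(17.3° × m))²]. Her six bases give about 29 Å, whereas two give 18.6 Å and should work best.

Second, she should use thymidines. An overlong spacer has to loop out, and adenine stacking resists this. Merely swapping in six thymidines should raise the dC yield by tens of times, but two are better still. This account is inferred from yields and geometry at one model junction, so she should confirm the choice with dC and spacers of one to three thymidines.

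Third, she should use single-turnover conditions at 20°C, with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. ATP should stay at or below 33 µM, since higher levels strand the adenylated intermediate.

Fourth, she should run a time course for each analog on a denaturing gel and quantify substrate, product and adenylate, which runs about one nucleotide above substrate. Accumulating adenylate calls for lower ATP, a pairing check or longer incubation. If even the dC reference stays mostly unreacted, the spacer is still suspect. A mismatched splint should usually give roughly 100-fold less product.

Finally, she should calibrate each analog separately, because even natural bases differ severalfold in this reaction. Once dC ligates well, the time courses can support a decision about which analogs to make.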